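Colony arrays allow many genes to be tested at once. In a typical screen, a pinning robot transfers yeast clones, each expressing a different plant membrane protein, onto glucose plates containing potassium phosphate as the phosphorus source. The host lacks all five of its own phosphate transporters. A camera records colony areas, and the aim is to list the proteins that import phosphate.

Such plates make each protein supply the colony's entire phosphorus demand, so weak transporters may be missed. Sustain the host with 1 mM glycerol-3-phosphate (G3P) during preculture, wash, and starve it of phosphorus for four hours. Then pin onto two phosphate series (0, 0.1, 1 and 10 mM), one containing 1 mM G3P. Basal growth on G3P can expose a small contribution, seen as a phosphate-dependent advantage over empty-vector colonies on the same plate. Read both series before listing anything as inactive. Few proteins have been tested this way, so verify hits by radiolabeled phosphate uptake.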